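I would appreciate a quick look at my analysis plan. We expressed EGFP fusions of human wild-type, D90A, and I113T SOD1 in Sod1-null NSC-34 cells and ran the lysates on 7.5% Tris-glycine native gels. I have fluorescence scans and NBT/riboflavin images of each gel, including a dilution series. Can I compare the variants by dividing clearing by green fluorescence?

Yes, go ahead with your EGFP data. That ratio becomes misleading when cells contain endogenous mouse SOD1, which runs close to SOD1-EGFP on these gels and contributes clearing without fluorescence. Such cells call for tdTomato fusions. Yours are Sod1-null, so there is no host SOD1 to overlap.

Use the dilution series to pick a loading where both signals are linear. Align the images, subtract background, and divide clearing by fluorescence over the same fusion species in each lane. Express D90A and I113T relative to the wild type from their own gel.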